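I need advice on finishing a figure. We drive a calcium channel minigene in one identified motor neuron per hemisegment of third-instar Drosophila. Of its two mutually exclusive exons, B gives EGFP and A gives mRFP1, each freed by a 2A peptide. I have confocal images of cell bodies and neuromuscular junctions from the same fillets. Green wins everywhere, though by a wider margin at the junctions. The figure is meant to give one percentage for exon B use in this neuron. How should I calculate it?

Most people would average green/(green + red) over all the images and blame the junctions' extra green on fluorophore behavior. Please keep the two sites apart. These reporters can favor the dominant exon more at terminals, even though the proteins diffuse freely, so a pooled percentage would depend on how many images you took at each site. With your single construct, an excess of B also looks exactly like an excess of green.

Your priority is a second line in which B gives mRFP1 and A gives EGFP. Keep those proteins, since TagRFP-T has out-of-frame stops that rule it out upstream. Image both ends of the neuron in both lines without changing settings, and stay clear of red aggregates.

For every larva, work out D = log2[(junction B/A)/(cell body B/A)], then average within each line. If junctions turn redder in the new line, D stays positive and the shift follows the exon. If they remain greener, D reverses and implicates color. Report the mean of the two values as the color-independent shift and half their difference as the color effect. I expect a positive shift, but the evidence extends to just one gene, so test two-sided.

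Before trusting it, vary the dim channel's background and examine well-isolated cells with sparser expression. Errors from background or neighboring somata can affect both lines equally.

Now calibrate each site. With R1 as red/green in the new line and R2 as green/red in yours, r = sqrt(R1 × R2), and the B percentage is 100r/(1 + r). If you add other neuron types, check that red's detection efficiency, sqrt(R1/R2), stays similar.

Show two percentages, labeled as accumulated reporter. They may differ substantially from native exon use, which needs endogenous RNA data. The gap has no known cause and does not demonstrate local translation or channel targeting.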